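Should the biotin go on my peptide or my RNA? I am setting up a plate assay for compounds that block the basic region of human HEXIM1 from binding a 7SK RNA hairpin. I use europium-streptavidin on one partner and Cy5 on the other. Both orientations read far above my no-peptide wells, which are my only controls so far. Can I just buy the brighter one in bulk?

Hold the order, because both orientations could be reporting mostly nonspecific association. In that case, a real inhibitor would barely move your reading. This can happen with Tat-TAR regardless of where the biotin sits. Whether it extends to your pair is uncertain, but one plate will tell you.

For each orientation, compare the 665/615 nm ratio of the normal mixture with wells containing a labeled RNA binding-site mutant or a labeled arginine-substituted peptide in place of wild type. Each should lose most of the signal above background. Also titrate in unlabeled partners. Wild-type versions should suppress the ratio, and mutant versions should leave it alone.

If an orientation passes, buy it. Otherwise, put FLAG on the peptide's N terminus, detect it with europium anti-FLAG, and use the shortest 5′-Cy5 hairpin that preserves the site, since surplus RNA can sustain signal without it. Run the same controls again. You may get only five to ten times background, which is workable if Z′ between untreated and competitor-treated wells exceeds 0.5.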